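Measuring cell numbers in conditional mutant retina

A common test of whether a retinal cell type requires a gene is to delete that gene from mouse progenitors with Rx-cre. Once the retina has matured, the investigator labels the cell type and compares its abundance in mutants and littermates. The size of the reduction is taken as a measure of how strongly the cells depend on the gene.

That inference holds only where the gene is gone. Rx-cre can delete throughout nasal retina yet spare cells elsewhere, so conventional dorsoventral sections may underestimate the loss. Mark each eye before removal, record its side, and prepare nasotemporal sections or oriented wholemounts. Because the pattern is known from one colony, verify it by staining for the target protein. Report fully deleted nasal retina separately, against matching control fields. Where the cell type normally expresses the protein in adults, co-stain the remaining cells, since any that retain it have escaped recombination.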